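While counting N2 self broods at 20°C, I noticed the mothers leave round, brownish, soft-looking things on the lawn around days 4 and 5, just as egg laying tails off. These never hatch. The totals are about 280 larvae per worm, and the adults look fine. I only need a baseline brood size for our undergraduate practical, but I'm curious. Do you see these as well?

Those are almost certainly unfertilized oocytes, and they are a normal sight on N2 plates at that age. A hermaphrodite makes roughly 300 sperm before switching permanently to making oocytes. As the sperm runs out, some oocytes pass through the spermatheca without being fertilized and are laid anyway. They never form a proper eggshell, which is why they look rounder, darker and softer than the crisp oval embryos.

Your total of about 280 larvae is right where it should be at 20°C, where roughly 250 to 350 is typical, so you can use it as your baseline. Leave the oocytes out of the count, and don't score them as dead embryos. Real dead embryos have a shell and remain unhatched after 24 hours, and they usually make up only about one percent of an N2 brood.

For the practical, put single L4s on plates with a small, thin lawn, move them daily until laying stops, and count the larvae two days after removing the mother, when they are easy to see but not yet breeding. About ten complete broods give a reasonable class mean. Start a few spares and exclude mothers that go missing or are injured. A photograph of an oocyte beside an egg will save you some explaining, since the students will spot them too.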